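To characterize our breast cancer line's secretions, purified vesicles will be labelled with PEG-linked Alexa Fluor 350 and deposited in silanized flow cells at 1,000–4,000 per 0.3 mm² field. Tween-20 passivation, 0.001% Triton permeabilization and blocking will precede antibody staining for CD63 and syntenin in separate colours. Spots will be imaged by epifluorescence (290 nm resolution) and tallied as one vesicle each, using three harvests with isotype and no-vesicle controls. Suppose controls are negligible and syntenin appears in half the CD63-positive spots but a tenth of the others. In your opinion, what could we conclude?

The natural reading is that syntenin and CD63 tend to occur on the same vesicles, with syntenin detected about five times as often in CD63-positive vesicles as in the rest. Negligible isotype and no-vesicle signals argue against nonspecific antibody binding, and the general label allows vesicles to be counted independently of either marker.

That reading would fail if many spots held several unresolved vesicles, one contributing CD63 and another syntenin. However, even 4,000 vesicles in 0.3 mm² is only one per 75 µm², while a circle of radius 290 nm covers about 0.26 µm². With random deposition, roughly 0.35% of vesicles would have a neighbour that close, falling to about 0.1% at the lowest density. Even doubling the distance needed to separate two spots gives at most about 1.4%, far too little to explain a difference of 40 percentage points. Clumps formed before deposition would have to make up a large share of the CD63-positive spots, and nothing described suggests aggregation on that scale.

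Counting each spot as one vesicle is therefore reasonable, and the association holds. Provided the three harvests agree, you can conclude that this line releases a heterogeneous vesicle population in which detectable syntenin is about fivefold more frequent among CD63-positive vesicles. The overlap is partial, since half of those vesicles show no detectable syntenin and a tenth of the others carry it.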